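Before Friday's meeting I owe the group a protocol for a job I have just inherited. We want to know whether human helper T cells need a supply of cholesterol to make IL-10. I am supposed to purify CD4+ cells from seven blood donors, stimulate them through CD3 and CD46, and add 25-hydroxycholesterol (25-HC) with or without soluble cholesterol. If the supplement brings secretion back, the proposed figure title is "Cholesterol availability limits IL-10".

What catches my eye is that the inhibitor and the supplement will be in the medium together. Each normally inhibits SREBP-2, so I might expect the pair to keep it off. Yet in these T cells, soluble cholesterol given with 25-HC restores SREBP-2 target transcripts along with IL-10. I cannot claim to have bypassed a block that has lifted, so I need RNA from the rescued wells above all.

First, I will coat plates with anti-CD3 at 2 µg/ml and anti-CD46 at 5 µg/ml, and use RPMI with 10% FBS and 50 U/ml IL-2.

Next, I will split each donor's cells among vehicle, 2 µM 25-HC, cholesterol and both, adding everything at plating. I will use SyntheChol, the formulation for which transcript recovery is established.

At 36 hours, I will take supernatants for IL-10 and extract RNA from the same wells. I will measure LDLR, HMGCS1, FDFT1 and DHCR7 by qPCR against 18S and normalise to that donor's vehicle.

Then I will read the two results side by side. Restored IL-10 with low transcripts would make bypass likely, but I expect both to come back. Why the transcripts recover is unsettled: cholesterol may interfere with 25-HC's action, or the supplement or its carrier may keep 25-HC outside the cells. The qPCR shows lost repression in either case, though it does not measure flux or tell me what restored IL-10.

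Recovery calls for two follow-ups, since cholesterol supply could still contribute. I will combine 25-HC with cholesterol-free carrier, and I will try cholesterol against 5 µM atorvastatin. Alongside, I will run atorvastatin with and without 250 µM mevalonate. The statin lowers IL-10 in these cells and mevalonate prevents the fall, establishing a need for the pathway without naming the product. Prenyltransferase inhibitors and farnesyl or geranylgeranyl pyrophosphate add-backs will address the side branches.

On Friday I will propose the four arms with matched qPCR, under the working title "Cholesterol co-treatment reverses suppression by 25-HC".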